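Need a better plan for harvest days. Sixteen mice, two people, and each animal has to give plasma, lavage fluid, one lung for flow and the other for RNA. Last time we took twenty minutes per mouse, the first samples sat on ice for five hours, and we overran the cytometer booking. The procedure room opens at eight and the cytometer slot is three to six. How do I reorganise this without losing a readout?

Run two batches of eight, with one person dissecting throughout and the other processing. Aim for twelve minutes per mouse by handing off all tube work, and label tubes and prepare the antibody mix and compensation beads the day before.

1. From 8:15 to 10:00, harvest batch one. Bleed, lavage, perfuse, then take the same lung each time for RNA and the other for flow. The processor freezes RNA tissue immediately and spins blood and lavage every four mice.
2. From 10:15 to 12:00, harvest batch two while batch one is digested and filtered. The dissector takes over freezing.
3. From 12:00 to 1:00, digest and filter batch two, keeping batch one cold in buffer with serum.
4. From 1:00 to 2:30, stain everything together in a 96-well plate.
5. At 3:00, start acquiring. Thirty minutes of setup and seven minutes per sample leaves over half an hour spare.

Balance experimental groups across batches so that waiting time doesn't mimic a treatment effect, and refilter just before acquisition to avoid clogs.

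Time a rehearsal first. If you can't get below fifteen minutes per mouse, harvest eight on each of two days. Alternatively, use a fixable viability dye, fix after staining and acquire next morning, once you've checked that your panel tolerates it.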